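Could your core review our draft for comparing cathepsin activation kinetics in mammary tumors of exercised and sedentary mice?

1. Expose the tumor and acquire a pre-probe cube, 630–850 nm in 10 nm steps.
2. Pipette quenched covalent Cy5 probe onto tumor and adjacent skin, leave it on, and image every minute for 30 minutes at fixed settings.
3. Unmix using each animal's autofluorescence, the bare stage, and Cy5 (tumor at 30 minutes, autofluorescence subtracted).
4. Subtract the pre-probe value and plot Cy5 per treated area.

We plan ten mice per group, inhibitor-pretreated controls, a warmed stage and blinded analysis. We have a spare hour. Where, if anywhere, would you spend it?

The probe is there to report cathepsin activity, but because it stays on, it also forms a layer of unreacted dye over the tissue. What does that layer contribute? Quenching is incomplete, so a large excess of intact probe can rival the small activated fraction, especially early. Dye and quencher also absorb red light, potentially altering the signal from underneath.

Does the unmixing account for this? Autofluorescence and bare stage contain no probe, so residual emission will mostly be assigned to Cy5. The 30-minute reference itself mixes intact and activated probe, and subtracting the pre-probe value cannot remove something added afterward.

Pipetting adds another effect, because liquid pools according to tumor shape. If exercise changes tumor size, background could differ by group even after dividing by area. The warmed stage maintains physiology but also encourages evaporation, so this background might drift and resemble activation.

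Would the inhibitor controls suffice? They will show how much signal is cathepsin dependent on average, but cannot reproduce the pool on each experimental tumor. Other concerns are smaller. Covalent binding limits the escape of activated signal, each animal supplies its own autofluorescence, and fixed settings make light exposure comparable between groups.

What remains unmeasured is the intact probe alone, and measuring it requires no mouse. Spend the hour imaging the working solution at two realistic depths on a nonfluorescent surface on the warmed stage, for 30 minutes at the planned settings.

If its emission is negligible against the expected early tumor signal, run the draft unchanged. If it is appreciable and spectrally distinct from activated Cy5, add it to the unmixing library and remove its contribution from the 30-minute reference. If it is appreciable but spectrally similar, as it may well be with the same fluorophore, unmixing cannot separate it. In that case, use the first frame immediately after application as each animal's baseline, and if the blank also drifts, hold the liquid at a constant depth under a coverslip.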